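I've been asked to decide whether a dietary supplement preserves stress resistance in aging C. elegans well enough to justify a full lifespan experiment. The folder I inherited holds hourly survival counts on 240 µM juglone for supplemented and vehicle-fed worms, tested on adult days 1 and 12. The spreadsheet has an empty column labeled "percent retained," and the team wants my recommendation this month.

What belongs in my denominator? Day 1 is tempting, but juglone resistance can start low, top out near day 3 and still exceed its starting value on day 12. I could get over 100% retention from worms already in decline. A supplement that merely delayed maturation might lower day 1 survival and look protective.

So I need each group's peak. I'll request days 1, 3, 5, 8 and 12, timed from the final molt, on 25 µM FUdR from adulthood. All will face one fresh plate batch, with at least three biological replicates of twenty per age and diet. I'll divide day 12 median survival by that diet's peak median, and show absolute times too.

I also want paraquat and heat comparisons, plus early ages without FUdR, before recommending anything. I can't attribute a rise to uptake, which is untested for juglone, when defenses might really be strengthening.

Since labs don't agree on these early changes, my first job is a vehicle-only pilot to see which curve our worms follow.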